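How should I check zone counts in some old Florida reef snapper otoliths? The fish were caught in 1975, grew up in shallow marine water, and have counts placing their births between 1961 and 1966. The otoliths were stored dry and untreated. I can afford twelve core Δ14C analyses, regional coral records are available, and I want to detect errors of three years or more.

**Best answer:** People will ask about carbon from preservatives, but yours have never been in any.

Using coral does mean judging one organism by another's scale. That causes trouble when the difference between them is large relative to the yearly change. On the slow decline after 1980, a coral just 5‰ above local fish makes ages two years too low, so the offset must be measured with known-age otoliths.

Your births fall on the steep bomb rise, when Δ14C climbed by well over 10‰ a year. The same offset amounts to months. Mill the cores, plot them at their counted birth years over the regional coral records, and check that the rises coincide.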